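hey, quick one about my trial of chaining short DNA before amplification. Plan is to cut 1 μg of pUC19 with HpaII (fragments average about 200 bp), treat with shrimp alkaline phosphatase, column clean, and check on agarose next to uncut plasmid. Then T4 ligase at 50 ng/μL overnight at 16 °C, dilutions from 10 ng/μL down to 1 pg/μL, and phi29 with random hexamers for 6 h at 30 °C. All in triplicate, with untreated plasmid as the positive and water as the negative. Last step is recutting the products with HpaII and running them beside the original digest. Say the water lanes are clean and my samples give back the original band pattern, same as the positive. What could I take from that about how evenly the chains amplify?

I'm following one fragment through this. HpaII leaves it with CG overhangs and 5′ phosphates, and then the phosphatase removes those phosphates. Overnight it can pair briefly with its neighbours, but T4 ligase needs a 5′ phosphate to seal a join, and every partner has lost its own. Apart from a few ends that escaped treatment, it reaches phi29 still short and linear. That makes it a poor template, because the polymerase runs off the end almost immediately.

So what could give me a clean pattern? Any plasmid that escaped cutting is unaffected by the phosphatase and amplifies very efficiently by rolling circle. HpaII has many sites in pUC19, so survivors should be rare, but plasmid preps often contain a little denatured, digestion-resistant circle. One picogram is roughly 300,000 plasmids, so even 0.01%, invisible on my gel, supplies about 30 circles at the lowest input per microlitre and far more higher up. With little competition, they could dominate and recut to exactly the original pattern. Clean water lanes wouldn't reveal that.

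I could take nothing about even amplification of chains from this result, because there would be almost no chains, and leftover plasmid would be the likeliest source. I'd omit the phosphatase, or rephosphorylate with T4 polynucleotide kinase and ATP, and confirm a shift to high molecular weight after ligation. I'd also gel-purify the fragments away from intact plasmid and carry a no-ligase control through every dilution. Only a ligase-dependent pattern would count, and then only as coarse evidence of evenness.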